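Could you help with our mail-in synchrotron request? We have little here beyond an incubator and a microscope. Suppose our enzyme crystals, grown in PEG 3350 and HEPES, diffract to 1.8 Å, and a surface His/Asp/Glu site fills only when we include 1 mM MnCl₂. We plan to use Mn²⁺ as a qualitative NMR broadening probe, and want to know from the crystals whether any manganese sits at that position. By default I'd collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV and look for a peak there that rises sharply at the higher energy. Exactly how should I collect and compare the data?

The manganese K edge lies near 6.54 keV and shifts up by only several eV for Mn²⁺, so our energies bracket it with ample room for ordinary calibration error. Across that interval, f″ rises from about 0.5 to about 4 electrons, while sulfur stays near 0.8. Even a site that is one-quarter occupied should therefore rival a similarly ordered sulfur at the higher energy.

Could something else give us that rise? Chloride arrives with the manganese, and a His/Asp/Glu site could pick up trace zinc, nickel or iron, but none has an edge in this window. Absorption at these wavelengths, around 1.9 Å, is appreciable but nearly equal for the two datasets. A difference in data quality could change peak heights, but it would change the sulfur peaks too. Radiation damage can disrupt carboxylate ligands, yet if we collect below the edge first, it works against the rise we are seeking. Partial or mixed occupancy is no obstacle, because we only ask whether any manganese is there.

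The likeliest way to be misled is for a weakly bound surface ion to wash out before freezing, so we keep 1 mM MnCl₂ in the cryoprotectant.

For the request, we specify 360° at 6.50 keV, then the same sweep at 6.60 keV, at 100 K with 0.1 to 0.2° images. We ask for matched exposures totalling no more than about 2 MGy, with the detector close enough to reach roughly 2 Å. We have the facility process both sets with Friedel mates separate and consistent indexing, then calculate anomalous difference maps using the same metal-free model phases and resolution cutoff, around 2.5 Å. We compare the site's height in each map against the methionine and cysteine sulfurs.

A peak above roughly 5σ at 6.60 keV that is weak or absent at 6.50, with steady sulfur peaks, leaves very little risk of misidentifying manganese. Your default experiment is the one to submit.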